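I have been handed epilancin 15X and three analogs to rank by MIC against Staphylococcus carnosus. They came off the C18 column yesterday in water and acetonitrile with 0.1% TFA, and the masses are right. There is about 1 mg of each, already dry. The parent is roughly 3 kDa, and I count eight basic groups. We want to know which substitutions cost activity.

I could add water and set up plates today, but those basic groups are still paired with trifluoroacetate, which drying does not remove. There would be too little in the wells to affect the bacteria directly. Even so, it can make epilancins look much weaker, and uneven leftovers could scramble my ranking. Correcting the weights would not fix that.

So I will dissolve each sample in 2 mM HCl, freeze it in liquid nitrogen and lyophilize it overnight, for at least three rounds. One equivalent of acid in mL is µmol of peptide × basic groups ÷ 2, so 3 mL gives the parent about two equivalents. I will match that for the analogs. Much stronger acid could damage the dehydroamino acids.

Only then will I dissolve them in sterile water, measure concentrations and recheck masses. That puts the plates four to five days away.

The effect's exact size and mechanism are unsettled, so I will reserve some of each untreated and compare both salts at equal molarity, with replicates.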